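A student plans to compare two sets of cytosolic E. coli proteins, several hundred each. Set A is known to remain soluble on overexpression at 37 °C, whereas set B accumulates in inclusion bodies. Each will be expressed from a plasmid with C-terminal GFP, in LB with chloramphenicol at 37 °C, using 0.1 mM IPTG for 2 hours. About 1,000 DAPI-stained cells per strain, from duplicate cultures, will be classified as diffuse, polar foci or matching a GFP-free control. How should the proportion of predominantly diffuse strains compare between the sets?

The GFP is at the C-terminus, so it is made after its partner and its fate depends largely on how that partner folds. A soluble partner gives diffuse fluorescence. An aggregating partner either draws fluorescent GFP into polar foci or prevents it from folding, leaving cells that resemble the GFP-free control.

Could the roughly 27 kDa tag itself change solubility? For some proteins it will, for example by obstructing assembly or tipping a marginal fold. To erase the difference between the sets, however, it would have to override the behaviour of a large share of several hundred proteins. GFP is not a strong general solubiliser, particularly in this position, and both sets carry the same tag and are expressed at the temperature used to define them. Individual exceptions will only narrow the gap.

Set A should therefore have a clearly higher proportion of predominantly diffuse strains. Set B should be enriched for polar foci and dark cells, although gentle, two-hour induction may leave some of its members diffuse.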